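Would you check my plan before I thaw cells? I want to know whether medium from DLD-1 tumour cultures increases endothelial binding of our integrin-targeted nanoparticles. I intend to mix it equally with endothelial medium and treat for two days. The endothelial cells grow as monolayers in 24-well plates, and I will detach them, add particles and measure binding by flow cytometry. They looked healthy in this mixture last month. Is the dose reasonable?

Yes, go ahead with equal parts. That dose causes trouble when self-assembled vessels in fibrin must stay perfusable, because continued sprouting and widening distort the network. Those cultures call for about one-third. Your cells are monolayers read by cytometry, so there is no flow path to lose, and they already tolerate the mixture. Compare them with cells given an equal mixture made from matched cell-free medium, keeping serum and supplements the same. Gate on live single cells, and include untargeted particles to assess nonspecific binding.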